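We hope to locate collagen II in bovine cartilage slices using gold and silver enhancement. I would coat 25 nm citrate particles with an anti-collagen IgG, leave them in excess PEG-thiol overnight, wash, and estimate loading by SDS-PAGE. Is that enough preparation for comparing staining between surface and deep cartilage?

That recipe could leave you staining with little more than PEG-coated gold. Cetuximab, another IgG, can fall below gel detection when treated this way, whereas about half stays on if it first receives a sulfur-terminated PEG linker such as OPSS-PEG-SVA. Findings aren't uniform across labs, so spot collagen II on a membrane and compare your fully backfilled, washed particles with antibody-free ones. If yours bind clearly above that control, stain the slices. If they don't, remake them with the linker, budgeting to lose half the antibody.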